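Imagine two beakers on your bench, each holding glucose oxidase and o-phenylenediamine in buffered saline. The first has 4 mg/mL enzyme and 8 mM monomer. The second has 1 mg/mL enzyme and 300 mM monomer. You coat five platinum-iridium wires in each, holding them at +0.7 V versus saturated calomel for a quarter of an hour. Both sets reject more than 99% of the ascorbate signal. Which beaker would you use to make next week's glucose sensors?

Many of you will pick the first, because it offers 150 times as much enzyme per monomer. I would bet on the second. Entrapment of active enzyme can depend heavily on the monomer concentration itself, while enzyme beyond about 1 mg/mL adds little in a concentrated bath. Dilute monomer still seals the wire, so the ascorbate test cannot distinguish these beakers. Yet if the glucose signal is some fifty times smaller, the same leak matters fifty times more.

Not every laboratory finds this trend, so test my bet. Calibrate all ten wires toward glucose saturation and fit the current density to J = Jmax/(1 + KM/[glucose]). The sensitivity is roughly Jmax/KM, and a low Jmax suggests a shortage of working enzyme. Next, divide each glucose slope by the same wire's peroxide slope. A good sensor gives around 2%.

Then choose the beaker whose wires give the least ascorbate current relative to glucose current at 1 mM each. When you need to economize, start at 300 mM monomer and reduce the enzyme first.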